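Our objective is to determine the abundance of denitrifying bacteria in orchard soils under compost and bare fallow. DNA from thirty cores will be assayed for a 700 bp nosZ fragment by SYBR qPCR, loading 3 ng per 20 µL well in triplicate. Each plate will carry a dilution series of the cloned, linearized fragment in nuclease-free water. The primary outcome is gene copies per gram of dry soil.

An acceptable standard curve will not suffice for validation. For a product this long, plasmid wells with little total DNA may amplify more slowly than soil wells, biasing abundance upward.

Every reaction, including controls, will receive 1 ng of salmon sperm DNA through the master mix, giving 0.05 ng/µL. From raw curves baselined in LinRegPCR, we will fit log10 fluorescence across four to six exponential cycles and express efficiency as 100 × (10^slope − 1) percent. Copies will be calculated only when soil and plasmid efficiencies match. The benefit varies among mixes, so we will first test ours with and without the addition.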